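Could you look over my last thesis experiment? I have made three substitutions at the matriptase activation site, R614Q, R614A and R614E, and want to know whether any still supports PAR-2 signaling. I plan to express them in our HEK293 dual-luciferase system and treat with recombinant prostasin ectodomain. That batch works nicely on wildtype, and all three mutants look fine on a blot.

Your prostasin is an ectodomain, so it has no membrane anchor. That form stimulates wildtype matriptase but leaves R614Q silent, although R614Q signals about as well as wildtype with coexpressed, active, anchored prostasin. You could wrongly conclude that cleavage is essential, and neither your positive control nor your blot would warn you.

Replace the protein with 100 ng of full-length prostasin plasmid per well. Seed 250,000 cells per coated well in 24-well plates, and transfect a day later, including 100 ng each of matriptase, HAI-1 and PAR-2, 50 ng SRE-firefly and 20 ng Renilla. Hold HAI-1 constant, since it preferentially inhibits cleaved matriptase. Refresh the medium at 18 and 48 hours, starve overnight, and read.

Pair every variant, plus dead S805A, with empty vector, active prostasin and inactive S238A prostasin. Normalize each firefly/Renilla ratio to its matching no-matriptase wells.

Get R614Q working before scoring the other two. The evidence for this discrepancy covers only that mutant, so add a parallel ectodomain arm if you want to know whether yours share it.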